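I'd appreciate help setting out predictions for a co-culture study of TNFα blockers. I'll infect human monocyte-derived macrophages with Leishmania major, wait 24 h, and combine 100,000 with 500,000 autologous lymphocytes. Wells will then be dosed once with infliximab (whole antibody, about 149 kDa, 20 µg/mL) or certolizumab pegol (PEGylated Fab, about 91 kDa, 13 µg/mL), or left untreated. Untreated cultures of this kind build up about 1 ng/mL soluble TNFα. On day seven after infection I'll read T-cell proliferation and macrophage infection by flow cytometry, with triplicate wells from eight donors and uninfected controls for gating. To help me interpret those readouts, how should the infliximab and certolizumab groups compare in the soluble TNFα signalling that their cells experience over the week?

I'll start with molarity. Infliximab is about 134 nM, or 268 nM in binding sites, and certolizumab is about 143 nM with one site each. TNFα at 1 ng/mL is roughly 0.02 nM trimer, so both provide thousands of sites per trimer, at concentrations far above their dissociation constants. The twofold difference in sites should hardly matter.

Neutralising doses are usually established with recombinant TNFα in short cell-line assays, which rely on stable drug and a limited amount of ligand. Does a week with macrophages preserve those conditions? I'd wonder about continued secretion, since the accumulated 1 ng/mL understates total production, but even a hundred times more would leave a large excess. Macrophages could also consume drug, but they would have to remove nearly all of it, which is implausible for these stable proteins at this cell number.

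I therefore expect soluble TNFα signalling to be almost abolished, to a similar degree, in both groups from dosing through day seven. Both will share the same unblocked first 24 hours. If proliferation or infection differs between them, I would look to Fc, PEG or membrane TNFα effects, because unequal neutralisation of soluble TNFα is an unlikely explanation.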